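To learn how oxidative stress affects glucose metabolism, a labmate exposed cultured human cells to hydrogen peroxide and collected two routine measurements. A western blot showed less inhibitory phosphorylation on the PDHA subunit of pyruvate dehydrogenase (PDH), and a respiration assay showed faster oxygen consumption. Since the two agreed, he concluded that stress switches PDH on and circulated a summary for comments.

Measure PDH activity directly before drawing that conclusion, and expect it to have fallen. Peroxide can reversibly oxidize three cysteines on the complex's DLAT subunit, causing inhibition that outweighs the loss of PDHA phosphorylation. Meanwhile, glutamine use can push oxygen consumption upward. Both measurements can therefore point toward activation while the enzyme slows.

Isolate mitochondria from treated and untreated cultures with phosphatase inhibitors present, assay PDH, and divide each rate by the amount of protein. Read the buffer recipes first, because a reductant such as DTT could undo the inhibition before it is measured. Match cell density and exposure time as well, since cultures can remove most added peroxide within half an hour. Then repeat the respiration assay with and without a glutaminase inhibitor. With glutaminase blocked, peroxide should lower oxygen consumption.

Findings vary between laboratories, so let the assay settle the direction in these cells. Until then, the summary should say that phosphorylation fell, and that activity was not measured and may have decreased through DLAT oxidation.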